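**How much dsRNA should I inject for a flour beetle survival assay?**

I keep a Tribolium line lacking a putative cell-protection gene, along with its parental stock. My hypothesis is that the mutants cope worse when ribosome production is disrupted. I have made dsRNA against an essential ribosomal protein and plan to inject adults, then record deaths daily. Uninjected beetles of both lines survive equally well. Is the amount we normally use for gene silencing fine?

People usually inject enough for maximal silencing, but with an essential target that can overwhelm any protection and kill both lines equally fast.

Inject parental beetles with a dilution series at constant volume, and pick two doses that shorten life noticeably but mildly. At those doses, compare the lines by log-rank test and by 1 − (mean survival with target dsRNA / mean survival with control dsRNA). A parental loss of 15–20% is a loose guide from nematodes, so check that your own series gives a graded response.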